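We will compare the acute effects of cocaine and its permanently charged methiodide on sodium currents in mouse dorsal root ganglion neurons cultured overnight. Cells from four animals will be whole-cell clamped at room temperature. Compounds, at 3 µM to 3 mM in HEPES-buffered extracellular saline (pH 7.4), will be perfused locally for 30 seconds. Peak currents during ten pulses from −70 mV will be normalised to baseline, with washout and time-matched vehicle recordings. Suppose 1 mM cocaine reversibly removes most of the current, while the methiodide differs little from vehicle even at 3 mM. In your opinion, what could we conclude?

You could conclude that cocaine reversibly blocks these sodium currents, whereas its permanently charged derivative is essentially ineffective from outside the cell over 30 seconds. This supports a blocking site that cocaine reaches by entering or crossing the membrane in its uncharged form.

Cocaine has a pKa of roughly 8.6, so several percent is neutral at pH 7.4. That fraction enters the membrane rapidly and can reach the local anaesthetic site in the inner pore. The methiodide cannot shed its charge and has little access on this timescale, much like externally applied QX-314.

Could the HEPES saline be masking a block? It would have to remove nearly all of a 3 mM dose, and there is no plausible chemistry for that. HEPES does not appreciably bind small quaternary ammonium ions, the methiodide's charge is independent of buffering, and ester hydrolysis at this pH is slow relative to the application. Cocaine also works in the same solution, so the buffer does not explain the difference.

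Washout and time-matched vehicle recordings separate cocaine's effect from rundown, and the methiodide fails at three times a strongly blocking cocaine concentration, making the contrast convincing. Whether the methiodide can block once it reaches the inner pore is a separate question, which adding it to the pipette would answer. As it stands, the experiment supports using it as a control lacking acute extracellular sodium channel block under these conditions.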